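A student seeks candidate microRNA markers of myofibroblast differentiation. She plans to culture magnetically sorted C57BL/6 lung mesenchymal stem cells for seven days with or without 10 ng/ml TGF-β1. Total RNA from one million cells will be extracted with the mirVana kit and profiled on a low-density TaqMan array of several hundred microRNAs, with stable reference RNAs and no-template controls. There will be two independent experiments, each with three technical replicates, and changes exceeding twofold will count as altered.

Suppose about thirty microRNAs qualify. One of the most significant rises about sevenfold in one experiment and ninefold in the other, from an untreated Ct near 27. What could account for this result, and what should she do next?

Screening hundreds of microRNAs will produce some chance hits, especially near the twofold cutoff or the detection limit. Could this be one? A seven- to ninefold rise moves the Ct from 27 to about 24, where technical scatter is usually only a few tenths of a cycle. Chance is very unlikely to produce that shift in two independent experiments, even across several hundred assays, and stable references account for RNA input.

The best explanation is real induction by TGF-β1, making this a good candidate marker. She should confirm it by individual RT-qPCR in fresh cultures, following its rise alongside α-smooth muscle actin and collagen I as the cells differentiate.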